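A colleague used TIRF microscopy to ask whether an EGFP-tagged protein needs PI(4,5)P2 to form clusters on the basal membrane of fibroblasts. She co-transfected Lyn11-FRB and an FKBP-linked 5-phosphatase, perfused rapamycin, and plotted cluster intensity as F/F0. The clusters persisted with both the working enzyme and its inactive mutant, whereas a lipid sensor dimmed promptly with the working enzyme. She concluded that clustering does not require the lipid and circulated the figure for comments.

The figure shows that clusters present at the start survive brief depletion. However, every cell contained Lyn11-FRB, which can reduce a protein's membrane association without any rapamycin. She may have filmed only a tightly bound remnant. The mutant control would have the same deficit, F/F0 would conceal it, and the sensor would respond regardless. Evidence for this interference is limited to a single protein, and it has not been shown to cause a false negative, so she should test it as follows.

1. Prepare cells with the protein only, the protein and anchor, and the full set of plasmids, plus separate cells with free EGFP. Equalize expression, total DNA and time since transfection. Leave out the sensor, which can also displace proteins.

2. Take confocal sections, since TIRF gives no clean cytosolic measurement. Compute L = 100 × M/(M + C) from mean membrane and cytosolic intensities. Compare L directly across conditions and inspect the clusters. This is the most important missing comparison.

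3. Calculate 100 × L(EGFP)/L(baseline), the percentage of starting L that complete release would leave. A value near 100 means there is little room to see a response.

4. If the anchor depresses localization, reduce its dose or change the tether. Accept either fix only if the baseline recovers and rapamycin still releases the sensor.

5. Check the negative result in anchor-free cells expressing constitutively active 5-phosphatase IV for approximately 14 hours, against inactive enzyme and protein only. Sister wells should show a PI(4,5)P2 sensor displaced and a phosphatidylserine sensor retained.

Loss confined to the active enzyme would support a lipid requirement, whether through recruitment, assembly or an indirect consequence of long depletion. If the anchor proves harmless and L sits well above the EGFP floor, her TIRF figure stands as evidence of retention over minutes.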